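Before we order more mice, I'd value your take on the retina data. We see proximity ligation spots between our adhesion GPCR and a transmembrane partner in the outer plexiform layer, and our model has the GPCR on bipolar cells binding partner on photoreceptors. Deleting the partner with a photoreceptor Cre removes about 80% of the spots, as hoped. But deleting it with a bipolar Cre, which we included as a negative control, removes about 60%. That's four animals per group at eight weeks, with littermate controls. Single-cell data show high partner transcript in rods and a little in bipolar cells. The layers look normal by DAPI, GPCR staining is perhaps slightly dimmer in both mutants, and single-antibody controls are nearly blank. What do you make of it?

I would take the bipolar result seriously. Losses of 80% and 60% cannot come from two independent pools, so many spots seem to need partner on both cells. My best bet is that photoreceptor partner binds bipolar partner homophilically, and the GPCR associates with the latter in cis. The GPCR could also bind photoreceptor partner directly, but only with partner in its own membrane. Proximity ligation cannot distinguish the two sides of a synapse, and modest transcript can supply plenty of protein at dendritic tips.

The main alternative is that your bipolar Cre also deletes in rods, as drivers active in retinal progenitors will. Check existing tissue with a probe against the floxed exon, or by recombination PCR on sorted rods, and genotype for germline deletion. If it leaks, you need another driver.

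Both deletions could also disrupt synapses or GPCR localisation, which DAPI would miss. Stain for CtBP2, mGluR6 and PKC alpha, quantify GPCR per synapse, and normalise spots per ribbon. Modest losses of both proteins can compound in this assay.

I would hold the order while you do those checks and a cell-mixing experiment. Test partner cells against cells expressing partner, GPCR or both, tagging the partner differently in the two populations so you can follow the neighbour's copy. Partner enrichment at contacts without GPCR, and GPCR recruitment only when its own cell carries partner, would support the bridge. Recruitment of GPCR alone would support your original model. If it remains ambiguous, expansion microscopy can help show which side carries the partner in each mutant.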